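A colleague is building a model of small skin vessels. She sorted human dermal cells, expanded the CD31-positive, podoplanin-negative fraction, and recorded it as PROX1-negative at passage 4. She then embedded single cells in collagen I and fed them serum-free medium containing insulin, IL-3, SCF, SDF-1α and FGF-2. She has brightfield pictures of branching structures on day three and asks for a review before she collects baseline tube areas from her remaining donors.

Keep the present medium and go on to the other donors. The detail that settles this is the identity of the sorted fraction.

Skin yields both blood and lymphatic endothelial cells. In a serum-free gel with only these five factors, the lymphatic ones tend to produce cords with few lumens, and the cords appear to break up with time. The remedy for them is to include forskolin, IBMX, SB239063 and tubacin from the outset. However, endothelial cells that carry CD31 and lack both podoplanin and PROX1 belong to the blood vessel lineage, which the five factors support. She can therefore follow the ordinary procedure.

1. Sort each donor's cells with the same gates, and use them at similar passages.
2. Prepare a single-cell suspension at 2 million cells/mL in cold, neutralized collagen I at 2.5 mg/mL. Cast replicate gels of equal volume.
3. Allow 30 minutes at 37 °C for polymerization.
4. Cover the gels with Medium 199 containing Reduced Serum Supplement II, which supplies the insulin. Include 40 ng/mL each of IL-3, SCF and SDF-1α, plus 50 ng/mL FGF-2.
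5. Give fresh medium of the same composition after two days, and fix after three.
6. Label CD31 and collect confocal stacks. Look for open spaces enclosed by cells in cross-section, because a branching outline in brightfield does not establish that a structure is hollow.
7. Measure tube area at the same preset positions in every gel. Average the fields within each gel and then the gels within each donor, treating donors as the biological replicates.

These measurements will give her the baseline she wants. Adding the lymphatic drug mixture would change cyclic AMP levels, p38 activity and tubulin acetylation without any need, and could obscure natural differences among her donors.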